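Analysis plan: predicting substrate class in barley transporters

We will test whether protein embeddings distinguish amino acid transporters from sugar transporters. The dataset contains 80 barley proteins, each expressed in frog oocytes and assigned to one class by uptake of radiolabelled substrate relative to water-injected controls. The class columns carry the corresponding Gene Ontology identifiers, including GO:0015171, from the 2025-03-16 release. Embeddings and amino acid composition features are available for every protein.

The source of the labels determines whether the ontology needs review. When proteins are gathered through a term's descendants, a wrong is_a link can turn correct annotations into false class members. This release, for example, places glutamate-gated ion channels (GO:0004970) beneath GO:0015171, and a class gathered that way would need the branch removed.

Our proteins were assigned by measured uptake. The identifiers only name the columns, and no link between terms decided any label. We will therefore use the classes as they are and carry out a standard supervised analysis.

1. We will freeze the table of 80 labels, recording the substrate and assay record behind each one.
2. We will cluster the proteins by sequence similarity and assign whole clusters to five folds, keeping class proportions as even as possible. This prevents close relatives from appearing in both training and test data.
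3. Within each training set, we will standardize the embeddings and fit a regularized logistic regression, choosing the penalty by inner cross-validation. The fitted scaling and model will then be applied to the held-out fold.
4. We will repeat the procedure with composition features on identical folds to provide a simple baseline.
5. Every held-out protein will be scored, however unusual its features. Discarding difficult cases before splitting could make performance look better than it is.
6. We will calculate balanced accuracy as (recall for amino acid transporters + recall for sugar transporters) / 2, and report each fold's value, the mean and the spread.
7. We will list misclassified proteins by family to describe where the models struggle. Disagreement with a model will not be grounds for changing an assay label.

With a dataset of this size, a difference between representations that is small relative to the variation across folds will be reported as inconclusive.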